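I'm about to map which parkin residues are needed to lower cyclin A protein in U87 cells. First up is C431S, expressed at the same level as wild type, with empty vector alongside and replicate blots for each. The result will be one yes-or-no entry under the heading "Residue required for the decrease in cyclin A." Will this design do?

Your heading asks only whether the residue is required, and this design answers that. C431S causes trouble when restored cyclin protein is taken as proof of degradation, since the mutant also represses cyclin mRNA poorly. Your entry holds whichever route lowers the protein.

Run the blots as planned. Normalize cyclin A to the loading control, express it relative to empty vector, and compare the two constructs across replicates. If wild type lowers it and C431S does not, enter "yes" for cysteine 431.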